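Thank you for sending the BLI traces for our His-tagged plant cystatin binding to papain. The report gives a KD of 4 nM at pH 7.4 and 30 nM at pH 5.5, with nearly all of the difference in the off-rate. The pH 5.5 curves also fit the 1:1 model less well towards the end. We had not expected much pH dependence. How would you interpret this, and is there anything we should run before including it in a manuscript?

I wouldn't interpret the difference as real pH dependence yet. If the cystatin was captured through its His tag, particularly on Ni-NTA, my first suspicion is that it is leaving the sensor at pH 5.5. Protonation weakens the tag's hold on nickel, and that loss adds to the apparent off-rate and spoils the late fit.

There are two other possibilities. Active papain may be clipping the tag or linker, which would also remove cystatin from the tip. Or the effect may be real, although cystatins generally bind papain tightly across this range.

I would run these checks, in this order:

- Run a cystatin-loaded sensor in buffer alone at each pH for the full assay duration. A decline at 5.5 indicates capture loss. Use the same vessel as the original dissociation step, since Ni-NTA leaching that is clear in a tube can nearly vanish in a 4 µL drop, probably through rebinding. Check the existing traces too, since dissociation falling below the pre-papain baseline points to lost cystatin. Reference subtraction only partly corrects this, because departing cystatin takes bound papain with it.
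- Incubate cystatin with a slight excess of papain at both pH values for the assay duration, then run a gel and anti-His blot. Add E-64 before the sample buffer, as papain can digest proteins during denaturation. Tag loss indicates clipping.
- Repeat the kinetics with lightly biotinylated cystatin on streptavidin, or with amine coupling. Use low loading, about five papain concentrations spanning 1 to 100 nM, and two or three independent runs. Include papain on an unloaded sensor, since nonspecific binding can also produce a poorly fitting tail.

For the manuscript, the strongest confirmation is a solution Ki at both pH values using Z-Phe-Arg-AMC and activated, E-64-titrated papain. Keep the enzyme well below Ki or use a tight-binding fit, and correct for substrate competition with the Km at each pH.

If the roughly sevenfold difference survives stable attachment and appears in solution, you can report it confidently. Until then, I would leave out the 30 nM value and treat 4 nM as an apparent KD.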